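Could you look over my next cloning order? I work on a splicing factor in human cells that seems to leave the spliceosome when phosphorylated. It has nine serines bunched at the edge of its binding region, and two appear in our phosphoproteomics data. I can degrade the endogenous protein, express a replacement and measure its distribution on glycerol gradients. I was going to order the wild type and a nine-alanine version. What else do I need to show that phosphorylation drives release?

Add a construct that changes only the likeliest kinase targets, and test it in your first experiment. Pick that core from your two mapped sites, conservation and the kinase's consensus.

Your cluster borders the binding region, so nine alanines could both remove the signal and weaken attachment. The factor might then do its job and slip away unaided. You would see normal gradients and wrongly dismiss phosphorylation, whereas a smaller mutant might remain stuck.

Order overlapping pairs within the core, the core plus a neighbour, a mutant of only the other serines and a glutamate version of the core. Keep the nine-alanine construct in case the sites are redundant. At matched expression, compare bound fractions and splicing with the wild type and the unrescued depletion. Pursue the most strongly retained mutant. Its glutamate counterpart should behave better, though mimics can fail.

This precaution rests on a single yeast protein, with looser binding as the probable explanation. If your nine-alanine version looks healthier than a subset, compare their phosphorylation and salt extraction.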